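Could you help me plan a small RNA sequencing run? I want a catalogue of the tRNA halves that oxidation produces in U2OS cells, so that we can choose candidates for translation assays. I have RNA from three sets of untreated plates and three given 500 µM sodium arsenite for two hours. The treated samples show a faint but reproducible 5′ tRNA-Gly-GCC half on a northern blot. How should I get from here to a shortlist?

Make new samples before you pay for libraries. Arsenite cleavage persists in the antioxidant N-acetylcysteine (NAC), so your catalogue could credit oxidation with fragments that arise another way. Menadione gives stronger cleavage that NAC abolishes.

Yield depends on two events: angiogenin and related RNases leave their inhibitor, RNH1, and oxidation inhibits RTCB, a ligase that probably reseals nicked tRNAs. Menadione causes both. Arsenite causes only the release, while hydrogen peroxide only inhibits RTCB and would leave little to sequence.

1. Treat cells for 2 hours with vehicle, 5 mM NAC, 100 µM menadione, or menadione plus NAC.
2. Blot for 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met, and for precursor tRNA-Tyr fragments, which signal RTCB inhibition.
3. Confirm rescue with a non-thiol antioxidant, since NAC can react directly with menadione.
4. Sequence all four groups, and shortlist halves that rise with menadione and return to baseline with NAC.

This advice rests on single doses in one cell line, and other laboratories report mixed results, so verify the pattern on your blots before sequencing.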